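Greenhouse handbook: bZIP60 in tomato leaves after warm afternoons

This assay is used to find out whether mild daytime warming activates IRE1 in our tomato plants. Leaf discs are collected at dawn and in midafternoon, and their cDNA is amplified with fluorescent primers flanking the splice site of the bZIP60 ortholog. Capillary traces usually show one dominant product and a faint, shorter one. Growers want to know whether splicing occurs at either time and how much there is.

1. Run replicate tomato genomic DNA beside the samples, matching unspliced input, primers, polymerase and cycling. Check that the amplicon contains no conventional intron. Unspliced template alone can give the shorter product, probably through its double hairpin, and empty blanks miss this. The evidence comes from Arabidopsis, so this control establishes whether tomato behaves similarly.

2. Test template dilutions, because a saturated unspliced peak inflates percentages.

3. If it saturates, process about 1 to 1,000 copies of spliced RNA transcript like the samples and fit the linear range. Copies per microgram equal interpolated copies × cDNA dilution factor / micrograms of RNA, minus the genomic background in those units.

4. If both peaks are linear, report 100 × (f − b) / (1 − b), which removes the background. Here f and b are the spliced molar fractions for sample and genomic DNA. Split any heteroduplex equally.

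5. Require a signal three standard deviations above the background mean, since the artifact could explain an entire faint peak. Otherwise, record "no splicing detected above background." Confirm that DTT-treated leaves are positive, to show that the assay works.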